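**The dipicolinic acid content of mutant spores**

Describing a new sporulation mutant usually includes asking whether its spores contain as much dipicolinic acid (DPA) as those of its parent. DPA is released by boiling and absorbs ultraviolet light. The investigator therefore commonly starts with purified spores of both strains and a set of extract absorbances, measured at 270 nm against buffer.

Run an unboiled control for every preparation, and confirm the answer with terbium fluorescence. Many cell components absorb at 270 nm, and a mutant almost without DPA may yield a strongly absorbing supernatant before any boiling. Its boiled extract can then pass for wild type.

Use about three independent preparations of each strain. Divide each into two 1 ml samples containing about 2 × 10^7 spores apiece, and incubate for one hour, one boiling and one at 37°C. Centrifuge, and report both A270 values with their difference.

Next, incubate 10 µl of each supernatant for 15 minutes in 115 µl of Tris-buffered saline containing or lacking 800 µM terbium chloride. Measure fluorescence (270 nm excitation, 545 nm emission) against a linear DPA calibration in the same buffer. The concentration gained on boiling, multiplied by extract volume and divided by spore count, gives DPA per spore. Prefer this value whenever spiked DPA is recovered.

How often high background occurs outside *Clostridium difficile* is unknown. Matching boiled readings alone demonstrate neither normal content nor a defect.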